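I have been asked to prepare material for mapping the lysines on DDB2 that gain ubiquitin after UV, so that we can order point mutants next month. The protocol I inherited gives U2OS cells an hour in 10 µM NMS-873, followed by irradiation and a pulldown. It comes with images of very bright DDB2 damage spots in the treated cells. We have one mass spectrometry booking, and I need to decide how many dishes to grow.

Bright spots arise when p97 cannot extract DDB2, and they need not contain more ubiquitin. That hour of inhibition probably strands free ubiquitin in older conjugates, so the UV burst I want to map could largely disappear. MG132 would carry the same risk.

I'll plan on drug-free cells, lysed under denaturing conditions with nuclease digestion 15 minutes after UV. Since labs disagree about this effect, I'll first blot vehicle and pretreated samples, each with and without UV, and scale up whichever gains more ubiquitin per recovered DDB2.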